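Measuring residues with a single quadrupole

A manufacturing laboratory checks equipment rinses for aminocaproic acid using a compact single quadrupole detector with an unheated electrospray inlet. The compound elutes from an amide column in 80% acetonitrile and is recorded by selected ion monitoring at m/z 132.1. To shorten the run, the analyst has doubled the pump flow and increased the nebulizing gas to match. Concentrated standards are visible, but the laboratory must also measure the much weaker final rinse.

Both adjustments can divert an amine's signal into [M+ACN+H]⁺, emptying the monitored channel even while total ion current climbs. Acquire full scans through the column at several gas and pump settings, comparing m/z 132.1 with the acetonitrile adduct at 173.1. Should the adduct prevail despite maximum drying, monitor it, calibrate against a labeled standard's adduct and freeze the settings. Retaining 132.1 instead calls for less gas and slower flow. This behavior is documented only narrowly, so check both channels for interference, accuracy and precision in rinses spiked at the required limit.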